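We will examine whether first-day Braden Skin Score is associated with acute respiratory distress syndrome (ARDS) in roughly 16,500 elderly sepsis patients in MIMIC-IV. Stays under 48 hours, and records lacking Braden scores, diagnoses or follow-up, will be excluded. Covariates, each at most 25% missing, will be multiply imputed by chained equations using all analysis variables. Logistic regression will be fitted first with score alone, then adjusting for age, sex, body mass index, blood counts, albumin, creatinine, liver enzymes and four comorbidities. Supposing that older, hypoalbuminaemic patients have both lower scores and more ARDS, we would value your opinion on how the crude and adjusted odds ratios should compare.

Let's draw the arrows first. Older age and low albumin each point towards a lower Braden score and towards more ARDS. Since lower scores mean greater vulnerability, these paths push the crude odds ratio per additional point below one. The score gets credit for some risk that belongs to age and albumin, and adjustment should remove that share.

Could imputation create or distort the association? We are filling in covariates only, with the score and diagnosis observed. Because the chained equations use all analysis variables, including the outcome, they preserve the relationships that adjustment needs. Albumin may be measured preferentially in sicker patients, so missingness might not be fully explained by the recorded data. But at least three quarters of its values are observed, and the rest are informed by correlated variables. To reverse the comparison, the imputed values would have to be wrong enough to outweigh the confounding seen in that majority. We would more plausibly get slightly incomplete adjustment.

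We should also remember that adding strong predictors to a logistic model can move an odds ratio away from one even without confounding. That effect becomes substantial when the covariates separate outcomes sharply. Routine demographics and blood tests are likely to predict ARDS only modestly, so we expect it to be smaller than the confounding described.

We therefore expect the crude odds ratio to show the stronger inverse association, and the adjusted one to lie closer to one. Purely as an illustration, 0.88 per point might become 0.92. If we code low scores as the exposure, the crude ratio will be above one and shrink on adjustment. Whether an association remains depends on what the score captures beyond these covariates, such as sedation and immobility, and any remainder would describe prognosis among patients staying at least 48 hours.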